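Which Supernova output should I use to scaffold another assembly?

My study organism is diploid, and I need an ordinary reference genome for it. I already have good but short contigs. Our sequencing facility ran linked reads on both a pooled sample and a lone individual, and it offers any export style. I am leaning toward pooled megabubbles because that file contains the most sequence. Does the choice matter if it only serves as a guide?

Use one pseudo-haplotype from the lone individual's pseudohap2 export. Much of the extra sequence in megabubbles represents second alleles, which a scaffolder can copy into your reference as additional loci, however good your contigs are. With the pooled file, expect false duplication of many or most complete BUSCOs.

Vet the pseudo-haplotype too, since it can retain haplotigs. The warning signs are elevated BUSCO duplication, regions with half the normal coverage, and a total length above that individual's k-mer estimate. Run Purge Haplotigs if needed, and reassess before using it as your guide.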